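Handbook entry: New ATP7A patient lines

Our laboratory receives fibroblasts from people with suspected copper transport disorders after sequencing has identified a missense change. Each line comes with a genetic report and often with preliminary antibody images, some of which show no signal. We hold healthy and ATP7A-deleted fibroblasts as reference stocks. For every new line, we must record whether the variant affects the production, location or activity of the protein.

Never enter "degraded" on the strength of an image. We see endogenous ATP7A chiefly when it is crowded into the trans-Golgi network (TGN), and a normal quantity scattered elsewhere can resemble a deletion.

1. Co-stain for ATP7A and a Golgi marker after chelation with bathocuproine disulphonate and, separately, after copper loading. Include both reference stocks to define true signal and background. Golgi staining that clears with copper means regulated trafficking, and staining that stays means trapping. Enter two blank results as unresolved.

2. Blot every unresolved line, using equal amounts of whole-cell lysate and both references. This is the deciding step, because the band reports quantity regardless of location. A normal band means failure to concentrate in the TGN. When RNA is normal, expect this ahead of degradation, but always check, as few lines underpin that expectation.

3. For a weak or missing band, measure the transcript and sequence RT-PCR products spanning the variant exon. Both are needed because an apparent missense change can cause exon skipping while leaving the RNA level intact.

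4. Where protein is low and RNA is normal, grow cells at 30 °C and 37 °C and compare them on a single membrane. Cooling can assist folding, so a stronger band at 30 °C supports a folding defect.

5. Assess activity by expressing the variant cDNA in yeast lacking the copper pump Ccc2. Verify expression and score growth under iron limitation, which depends on copper delivery. Because cDNA bypasses splicing, rescue does not prove that the patient makes active protein.

6. Limit the record to what was measured. Placing the protein in vesicles or at the cell surface requires fractionation or surface labelling. Dispersed variants may tend to retain activity and accompany milder disease, but no category establishes an individual's outlook or response to copper therapy.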